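"This guide doesn't cut" is the hasty verdict when a plasmid recovered from whole zebrafish embryos shows almost no Cas9 editing. The guide may work well. Editing probably happens mainly in nuclei, while untouched cytoplasmic copies crowd the signal, so researchers isolate nuclei first. In general, a bulk readout can bury a large change in a small compartment.

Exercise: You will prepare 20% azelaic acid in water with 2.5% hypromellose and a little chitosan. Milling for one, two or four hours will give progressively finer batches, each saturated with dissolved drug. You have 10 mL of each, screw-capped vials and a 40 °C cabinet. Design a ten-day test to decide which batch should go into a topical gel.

Solution: Ask what each possible measurement lumps together. Dynamic light scattering describes the prevailing nanoparticles, our equivalent of the untouched plasmid. The informative fraction, like the edited copies, is scarce: crystals that have grown into needles. These probably settle or go unsampled, so the instrument can overstate stability and favour a spoiled batch. Unlike the geneticist, you need no purification, because this fraction is recognisable by sight.

Z-average and polydispersity can thus pass a suspension containing micron-sized needles, as can zeta potential and redispersibility, which concern clumping and caking. You also need a fact that the analogy cannot supply. Finer particles are more soluble, so the four-hour batch may be likeliest to feed needles, especially when heated.

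Begin with microscopy of undiluted, redispersed samples at 200× and 500×, keeping slides wet. Record needles longer than 2 µm as an initial failure. Store passing batches sealed at room temperature and 40 °C, reinspect on day ten, and choose only among those without needles.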